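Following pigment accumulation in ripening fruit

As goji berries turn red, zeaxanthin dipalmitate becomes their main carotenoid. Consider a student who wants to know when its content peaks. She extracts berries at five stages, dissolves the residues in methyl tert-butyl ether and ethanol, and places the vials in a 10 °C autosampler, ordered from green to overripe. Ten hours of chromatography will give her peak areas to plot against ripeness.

Taken at face value, her curve could peak too early. The ripest extracts wait longest, and six chilled hours can remove about half this ester's signal, probably because it slowly crystallizes despite the ether.

She should run freshly dissolved extracts in random order at 20 °C, having included 0.1–0.2% butylated hydroxytoluene during extraction to limit oxidation. Because losses are likely to vary with solvent and concentration, she should first inject her richest extract hourly for ten hours. A level response shows that waiting time will not distort the ripening curve.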